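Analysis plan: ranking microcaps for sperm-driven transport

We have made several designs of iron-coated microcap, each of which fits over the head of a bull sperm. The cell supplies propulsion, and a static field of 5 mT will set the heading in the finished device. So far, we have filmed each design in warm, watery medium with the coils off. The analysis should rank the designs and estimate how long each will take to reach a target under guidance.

All existing footage lacks the field, which will restrain the head as well as point it. Because the flagellum responds to how the head is held, guided swimmers can travel about 1.6 times faster at the same beat frequency. A changed waveform is the probable cause, so a drag model with a prescribed beat would miss most of the gain.

We will therefore use 1.6 times field-free speed as a provisional forecast. The evidence for that factor is thin, and we will replace it for each design as follows.

We will film with and without 5 mT for three seconds at 500 frames per second. Positions smoothed over 0.1 seconds will give path speed, v, and flagellar curvature will give frequency, f. We will compare f and v/f separately, expecting cavity shape mainly to affect frequency and the field to affect distance per beat.

Toggling the field on individual swimmers will test reversibility, while empty caps will reveal any magnetic pulling. Final rankings and arrival times will use guided progress toward the target, since paths can be helical.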